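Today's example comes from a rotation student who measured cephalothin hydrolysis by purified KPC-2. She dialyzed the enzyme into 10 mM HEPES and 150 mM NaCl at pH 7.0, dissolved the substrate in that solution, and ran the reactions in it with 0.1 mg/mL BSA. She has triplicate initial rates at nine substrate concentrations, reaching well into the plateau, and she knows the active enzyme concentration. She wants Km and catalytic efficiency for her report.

Fit her initial rates directly to v = Vmax[S]/(Km + [S]) by nonlinear regression. Divide Vmax by the active enzyme concentration to get kcat, and divide that by Km to get catalytic efficiency.

Why can we be so direct? You may remember that KPC-2 gives misleading constants in phosphate, which competes with substrate with a Ki around 7 mM. In the customary 50 mM buffer, Km comes out several times too large even though the curve looks perfect. Concentrated HEPES can raise it too, and phosphate can also arrive in an enzyme or substrate stock.

Now look at what went into her cuvettes. The assay contains only 10 mM HEPES, far below its estimated Ki of at least 300 mM, and both stocks were prepared in that same buffer. There is no source of phosphate, so she has nothing to correct and no reason to repeat the experiment.

She should make the ordinary checks that the rates were linear and the residuals show no pattern. Then she can report the constants with confidence intervals, along with buffer, salt, pH and temperature.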